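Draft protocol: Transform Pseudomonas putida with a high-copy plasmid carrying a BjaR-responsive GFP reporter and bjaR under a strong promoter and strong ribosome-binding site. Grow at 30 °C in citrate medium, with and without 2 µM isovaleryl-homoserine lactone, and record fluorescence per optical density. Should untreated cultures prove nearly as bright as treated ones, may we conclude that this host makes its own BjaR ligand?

Comments: That inference treats the activity of a heavily produced protein as proof that something stimulated it. With enough copies, rare spontaneous activity adds up to a substantial signal. The receptor P2Y1, when overexpressed, recruits its partner arrestin without added agonist, hiding the real response.

BjaR could do likewise at the reporter promoter, sending you after a metabolite that doesn't exist. In E. coli it can be so plentiful that roughly a hundredfold less translation gives both much less leak and more induced output. The price is a higher half-maximal concentration (EC50), which your dose should accommodate. In P. putida this remains a suspicion, so test it:

1. Delete bjaR. If the glow persists, investigate the reporter promoter or readthrough.
2. If it disappears, restore bjaR with a very weak ribosome-binding site, aiming for 1% of the original translation, and leave GFP unchanged.
3. Compare full dose responses. If excess was responsible, the baseline should drop while induction remains strong.
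4. Adopt the weak design if its ratio improves and its EC50 stays below about 100 nM.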